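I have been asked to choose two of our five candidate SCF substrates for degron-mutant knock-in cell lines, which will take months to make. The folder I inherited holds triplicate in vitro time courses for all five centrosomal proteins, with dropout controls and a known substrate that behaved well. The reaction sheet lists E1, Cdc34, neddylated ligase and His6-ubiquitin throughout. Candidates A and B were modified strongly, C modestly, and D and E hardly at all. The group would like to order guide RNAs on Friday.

Choosing A and B means trusting the order, and that order was obtained entirely with His6-ubiquitin. The tag can sharply reduce modification of one substrate without touching another. Triplicates would repeat the error, and the known substrate only vouches for itself. I can keep A, B and C as ligase-dependent positives, but I cannot yet discard D or E.

First I will run D, E and A with His6-ubiquitin and untagged ubiquitin in parallel, at equal concentrations and with the same E2. A Flag-ubiquitin set will help me tell a His6 problem from a dislike of tags generally.

If only the weak candidates pick up, the old comparison was biased. If everything picks up similarly, I will suspect the stock or a general tag defect. If nothing changes, I will look into the E2, folding, ligase binding and any priming modification.

The ranking I hand over should come from untagged ubiquitin for all five. I will mix 0.2 µM substrate, 75 µM ubiquitin, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C, quenching in SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes. Cdc34 and UbcH5b get separate reactions. If UbcH5b is sluggish, I will use 1 µM E2 and 150 nM ligase across that set.

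I will blot for each substrate, measure its unsaturated, unmodified band U, and calculate 1 − U(t)/U(0). Early slopes, less the no-ligase slopes, give me the order. Ladder brightness would partly rank my antibodies.

A and B may still win. The evidence for this tag effect is narrow and qualitative, so I cannot guess a correction or predict it from surface charge. The cell lines will still have to establish regulation in cells, but I will ask to hold the guide order until I know which ones to make.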